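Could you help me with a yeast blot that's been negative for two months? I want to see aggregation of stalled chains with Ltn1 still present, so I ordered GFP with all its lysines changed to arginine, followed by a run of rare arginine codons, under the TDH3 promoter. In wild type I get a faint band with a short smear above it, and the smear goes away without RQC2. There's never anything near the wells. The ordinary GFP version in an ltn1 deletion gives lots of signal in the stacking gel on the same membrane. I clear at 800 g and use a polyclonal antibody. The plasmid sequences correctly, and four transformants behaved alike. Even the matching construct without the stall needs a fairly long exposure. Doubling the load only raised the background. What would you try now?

I'd switch to a lysine-free Protein A ZZ reporter. Lysine-free GFP accumulates poorly, possibly because it misfolds, so it can acquire CAT tails without giving visible aggregates. That fits your weak no-stall control and Rqc2-dependent smear, and the ltn1 control shows that you can recover and detect aggregates.

Order HA-tagged ZZ with every lysine changed to arginine, using yeast-preferred codons to avoid extra stalls. Keep the junctions lysine-free, and avoid FLAG, Myc and V5, which contain lysines. Follow it with a hammerhead ribozyme and in-frame GFP, with no intervening stop. Ribosomes stall at the cleaved end, with no poly(A) to encode lysines. Keep ZZ and the ribozyme together, since it's unclear how much each contributes.

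Make versions with and without lysines, each with and without a stop before the ribozyme, on a 2 micron vector. Check first that the two stop controls give similarly strong bands. Keep your 800 g spin and blot the stacking gel too. The lysine-free stalling version should give a tailed smear just above the carrier's size and a much slower aggregate smear, both lost without RQC2. A discrete full-length fusion comes from uncleaved mRNA.

While you wait, compare no-stall ordinary and lysine-free GFP by fluorescence and by blotting whole-cell extracts. Weak fluorescence and a weak band support poor folding or expression. Good fluorescence with a weak band suggests lost antibody recognition, which an HA tag on both would settle.

Also put your existing stall construct into the ltn1 deletion. If it stays faint, Ltn1 isn't what limits it. If it accumulates and aggregates, it isn't escaping Ltn1, so check for lysines in linkers, tags or cloning junctions, although ubiquitination at other sites is possible.

If you need GFP, proteasome inhibition plus immunoprecipitation can reveal aggregates from your current construct, though it disturbs proteostasis. Less certain options are lysine-free superfolder GFP, or ordinary GFP with a lysine-free spacer of 100 or more residues before the stall, since Ltn1 favours lysines near the exit tunnel.

If an abundant reporter still gives only a short smear, the tails may be too short or the chains cleared too quickly. Try RQC2 overexpression, or a hul5 deletion to slow the degradation of CAT-tailed chains. Both leave Ltn1 intact.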